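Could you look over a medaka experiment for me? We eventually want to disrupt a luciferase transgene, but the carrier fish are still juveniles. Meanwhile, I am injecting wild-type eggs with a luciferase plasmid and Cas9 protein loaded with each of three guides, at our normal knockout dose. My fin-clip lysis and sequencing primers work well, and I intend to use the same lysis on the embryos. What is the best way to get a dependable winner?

Your traces will come from two plasmid populations: copies in nuclei, where cutting and repair mainly happen, and cytoplasmic copies, which probably stay unedited. Fin-clip lysis releases both, so even your best guide could look dead.

Purify nuclei first. The procedure rests on limited experience with 24-hour zebrafish and is untested in medaka, so treat this as a pilot.

1. Deliver plasmid and Cas9 complex separately, doubling your knockout dose of the complex.
2. Dechorionate and wash 20 embryos. Grind them in 20 µL of chilled 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine.
3. Centrifuge at 10,000 × g, saving the supernatant. All spins take 8 minutes at 4°C.
4. Suspend the sediment in 200 µL of that buffer and pellet it through 200 µL of 1 M sucrose in PBS at 5,000 × g. Do this twice.
5. Extract the pellet's DNA, amplify with backbone primers and run TIDE.

Also clone a medaka target with a proven guide. If its chromosomal copy is edited but its plasmid copy is not, suspect leftover cytoplasm or too little Cas9.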